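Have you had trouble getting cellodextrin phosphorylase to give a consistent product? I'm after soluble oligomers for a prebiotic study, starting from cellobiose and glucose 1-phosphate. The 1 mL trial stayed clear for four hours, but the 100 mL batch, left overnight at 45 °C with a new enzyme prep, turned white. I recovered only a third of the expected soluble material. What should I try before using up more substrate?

Most likely the reaction ran too far, a common problem with this enzyme. Cellodextrins become poorly soluble above about DP6, and by DP8 or 9 they readily crystallize as cellulose, so your missing material is probably the white solid.

There are three causes to consider, likeliest first:

- The longer incubation allowed more elongation. Your trial might also have clouded overnight, so stop at a measured conversion.
- The new prep may be more active. Compare both by phosphate release and dose by units.
- The donor to acceptor ratio may be too high. Try about 2:1, such as 100 mM glucose 1-phosphate and 50 mM cellobiose, to spread the glucose over more chains.

First, wash a little solid and incubate it with cellulase at pH 5. Clearing with sugar release confirms cellulose. If it resists, consider denatured protein or, if you added magnesium, a phosphate salt that will dissolve in dilute acid.

Next, run 0.5 mL reactions with the new prep at 45 °C, using your original ratio, 2:1 and 1:1. Sample at 0.5, 1, 2, 4 and 8 hours and overnight, boiling each aliquot for five minutes. Follow chain length by TLC or HPLC, and measure phosphate with a mild assay such as the Saheki method, since strong acid hydrolyses the donor. Choose the point with the most DP3 to DP6 before any haze appears.

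Confirm at 10 mL, then stop the full batch at the same phosphate concentration. Heat it in small portions, because 100 mL warms slowly and elongation continues meanwhile. If the window is too narrow, use less enzyme or add donor in stages.

Keep the solid, as partial acid hydrolysis can recover some soluble oligomers. Before the prebiotic study, remove enzyme by ultrafiltration and phosphates by ion exchange, and measure leftover cellobiose, which also supports bacterial growth.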